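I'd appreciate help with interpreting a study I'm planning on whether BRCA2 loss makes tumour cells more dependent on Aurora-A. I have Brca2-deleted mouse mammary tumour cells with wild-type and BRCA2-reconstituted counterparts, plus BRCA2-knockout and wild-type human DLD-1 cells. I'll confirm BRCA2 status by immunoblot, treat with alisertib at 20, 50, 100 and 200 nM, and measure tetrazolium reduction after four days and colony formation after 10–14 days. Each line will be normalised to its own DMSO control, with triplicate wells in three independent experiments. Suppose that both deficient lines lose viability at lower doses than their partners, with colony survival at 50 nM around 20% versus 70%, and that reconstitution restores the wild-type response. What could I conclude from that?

The step that deserves most thought is the one from alisertib sensitivity to Aurora-A dependence, because the drug can also inhibit Aurora-B and Aurora-C. For that to explain your result, it would have to inhibit them substantially at 50 nM in serum-containing medium. Alisertib strongly favours Aurora-A in cells, with Aurora-B effects generally emerging at roughly several hundred nanomolar and above, and Aurora-C is mainly a germ-cell kinase. Some Aurora-B contribution is conceivable at 200 nM, but your separation appears at a quarter of that dose, where Aurora-A is much the likeliest target. Loss of Aurora-A Thr288 phosphorylation with preserved histone H3 Ser10 phosphorylation in mitotic cells would document this.

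You might also ask whether the deficient cells merely grow poorly or differ through clonal history. Normalising each line to its own DMSO control handles baseline plating efficiency, and slower division usually makes an antimitotic look weaker in a fixed-length assay. Tetrazolium reduction can overstate the number of enlarged, arrested cells, but the colony assay does not share that weakness. A clonal accident would have to arise in both species and also be reversed by restoring BRCA2, which is implausible.

You could therefore conclude that BRCA2 loss sensitises these cells to alisertib, with about 3.5-fold lower clonogenic survival at 50 nM, and that this supports a greater dependence on Aurora-A kinase activity. Reconstitution ties the effect to BRCA2 in the mouse model, and DLD-1 shows that it extends to a human background. The dependence is relative, since the proficient cells also lose about 30% of their colonies. These assays do not distinguish death from lasting arrest, or establish a mechanism or a therapeutic window in patients. Aurora-A depletion or a structurally unrelated inhibitor would strengthen the target assignment, but your reading is sound as it stands.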